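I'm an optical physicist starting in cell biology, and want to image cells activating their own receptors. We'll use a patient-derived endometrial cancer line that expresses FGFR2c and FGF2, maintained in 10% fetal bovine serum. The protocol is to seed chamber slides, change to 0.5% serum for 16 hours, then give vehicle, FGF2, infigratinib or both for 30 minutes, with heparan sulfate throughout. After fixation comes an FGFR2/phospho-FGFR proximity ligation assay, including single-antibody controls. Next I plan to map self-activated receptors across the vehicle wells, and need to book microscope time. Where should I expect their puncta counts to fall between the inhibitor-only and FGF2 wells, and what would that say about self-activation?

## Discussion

With both receptor and ligand present, the natural expectation is that vehicle wells sit well above inhibitor and below added FGF2. FGFR2c does bind FGF2, and thirty minutes should allow both stimulation and substantial dephosphorylation under infigratinib. Your single-antibody controls cover much of the assay background, so I am more concerned with what state the vehicle cells are in.

The line is maintained in 10% serum, presumably where its FGF2 expression was established, but you will image it after sixteen hours in 0.5%. That step is designed to quiet basal signalling so added ligand stands out, and basal signalling is exactly what you want to see. FGF2 production responds to serum and growth state, so starvation may turn down the cells' own supply. The medium change also discards accumulated soluble ligand. The FGF2 wells bypass both problems, so they could look excellent even if the loop has gone quiet.

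Could sixteen hours replenish the ligand? Possibly, and some will remain bound to cell surfaces. But FGF2 lacks a conventional secretion signal and much stays inside cells, so expression does not guarantee export. Heparan sulfate helps available FGF2 engage its receptor, but cannot replace missing ligand.

I therefore expect vehicle counts close to the inhibitor-only floor and far below FGF2, with moderate confidence, since some cancer lines sustain their loops without serum. That would indicate little self-activation after starvation, without excluding it during normal growth.

Before booking the mapping time, run one pilot slide that adds cells kept in 10% serum, with and without infigratinib. Include FGF2-neutralising antibody wells at both serum levels, since serum could itself activate the receptor. Then map whichever condition gives puncta that both the inhibitor and the antibody reduce.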